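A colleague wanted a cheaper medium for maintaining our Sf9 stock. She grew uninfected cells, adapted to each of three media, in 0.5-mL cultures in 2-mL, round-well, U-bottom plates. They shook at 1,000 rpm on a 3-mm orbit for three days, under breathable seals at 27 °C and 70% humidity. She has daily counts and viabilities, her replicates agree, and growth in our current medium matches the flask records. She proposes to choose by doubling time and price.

Her analysis can go ahead as proposed. Shaking at this speed becomes a concern when these plates hold Hi5 or Sf9 swollen by baculovirus infection. Those larger cells sink faster and need about 1,200 rpm on this orbit. Her wells contain only uninfected Sf9, and her decision concerns only their maintenance. The agreement with flask growth is therefore evidence about exactly the cells she cares about, and there is no reason to repeat the work at a higher speed.

She should plot the natural logarithm of viable cell density against time for each well and fit the straight, exponential portion. Doubling time is ln 2 divided by that slope. She can then compare the mean and spread for each medium, treating wells as the replicates and checking that viability stayed high throughout.

The sensible choice is the cheapest medium that supports growth and viability as well as the current one. As with any medium change, she should carry a flask through several passages before switching the whole stock.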